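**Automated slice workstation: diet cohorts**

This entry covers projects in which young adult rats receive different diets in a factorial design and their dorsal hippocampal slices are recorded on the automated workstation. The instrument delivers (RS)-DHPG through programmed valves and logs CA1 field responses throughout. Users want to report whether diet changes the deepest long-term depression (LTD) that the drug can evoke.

1. Program ten minutes at 1 mM. The familiar 100 µM reveals only about half the attainable LTD, because the dorsal EC50 is around 120 µM (ventral, 70 µM).
2. Run separate slices at 3 mM for every diet. Evidence for the plateau is limited, so both doses must agree before you report a maximum.
3. Include vehicle, 10, 30, 100 and 300 µM when tissue allows, because full curves distinguish sensitivity from capacity.
4. Confirm unchanged fibre volleys and prevention by combined mGlu1 and mGlu5 antagonists, because millimolar selectivity is uncertain.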